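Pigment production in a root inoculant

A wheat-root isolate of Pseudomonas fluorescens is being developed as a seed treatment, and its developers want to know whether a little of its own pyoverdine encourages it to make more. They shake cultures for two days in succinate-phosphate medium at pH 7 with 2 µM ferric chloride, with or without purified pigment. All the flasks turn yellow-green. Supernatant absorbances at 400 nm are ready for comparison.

The untreated flasks are already yellow-green. Ferric chloride is poorly available in neutral phosphate, so these controls are iron-limited. Added pyoverdine delivers iron and can lower production relative to them, even if it also induces synthesis.

Repeat the experiment with fresh ferrous sulfate. Despite oxidation in air, 2 µM can keep synthesis repressed for two shaken days without a chelator.

Dispense iron-free medium into acid-washed flasks and add 0, 1 or 10 µM pyoverdine first, so that it can bind iron before precipitation. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and promptly add 2 mL per liter. Inoculate lightly and shake for two days at room temperature beside a ferric chloride set. With a 1 cm path, net synthesis in µM is supernatant A400/0.019 minus the added dose.

An increase over the untreated ferrous culture indicates induction. Support for this baseline is limited to one Pseudomonas putida strain, so confirm that your control grows with almost no pigment. Otherwise, titrate iron to the lowest repressing concentration.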